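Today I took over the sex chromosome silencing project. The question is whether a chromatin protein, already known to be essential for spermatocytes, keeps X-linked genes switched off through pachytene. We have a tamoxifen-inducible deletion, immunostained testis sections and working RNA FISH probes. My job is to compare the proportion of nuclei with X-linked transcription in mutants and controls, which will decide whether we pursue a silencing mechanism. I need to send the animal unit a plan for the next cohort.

Only surviving cells get scored. This protein could drain from nondividing spermatocytes in days, and if they die without successors, a leisurely harvest would give me escapers with perfectly silent X chromosomes. I might wrongly abandon the mechanism.

I'll therefore request preliminary collections 0, 2 and 4 days after dosing ends, extending them if numbers hold and depletion keeps growing. Sections will give me pachytene counts against treated controls, plus protein status. The FISH belongs on the first day when most cells are depleted but few have disappeared.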